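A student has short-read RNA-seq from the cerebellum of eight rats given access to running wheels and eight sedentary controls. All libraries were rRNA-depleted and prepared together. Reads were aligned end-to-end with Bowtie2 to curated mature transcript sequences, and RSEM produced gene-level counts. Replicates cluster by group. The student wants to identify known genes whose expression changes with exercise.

A hasty review would wrongly declare these counts contaminated by invented introns, simply because they come from rRNA-depleted brain.

1. When do invented introns arise?

They arise when a spliced aligner such as STAR or HISAT2 maps reads to a genome and splits an unspliced read between similar nearby repeats. Libraries rich in intronic RNA are especially affected. Junctions from such alignments need screening by flank similarity and genomic copy number before transcript assembly or interpretation of novel splicing.

2. Could that have happened in this experiment?

It could not, because Bowtie2 aligned the reads to existing transcript sequences and does not split reads across introns. No junctions were inferred, so a screen such as EASTR would have no spliced alignments to examine.

3. How should the student proceed?

The student should run the usual differential expression analysis. That means importing the RSEM estimates into DESeq2, filtering out barely expressed genes, comparing runners with controls and controlling the false discovery rate. The results can be read as ordinary gene expression differences.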